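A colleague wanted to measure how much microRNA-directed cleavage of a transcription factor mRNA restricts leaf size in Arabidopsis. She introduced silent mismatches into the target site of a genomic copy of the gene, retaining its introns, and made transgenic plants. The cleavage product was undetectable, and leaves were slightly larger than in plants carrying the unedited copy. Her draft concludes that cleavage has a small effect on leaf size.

The assay supports loss of cleavage, but the conclusion also assumes that the mismatches did nothing else. They could have formed a splice acceptor for an upstream donor, yielding RNA that is degraded. The leaves would then show only part of the effect of protection. The evidence for this bias comes from one yeast gene, and its frequency in plants is unknown, so she should check directly.

She should scan the edited site for a new pyrimidine, adenine, guanine motif after a pyrimidine-rich stretch. She should then amplify cDNA from before the candidate donor to past the edit and native acceptors, and sequence any unexpected band.

She also needs a small in-frame deletion that prevents cleavage and leaves a functional protein. If it gives larger leaves, she should test whether disabling the donor restores the missing growth in her original construct. Donor loss could itself ruin this transcript, so she needs the same mutation in the unedited and deletion constructs to interpret the result.

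If no junction appears and the alleles agree, either will serve. Otherwise, she should resolve the disagreement and use an allele without new junctions.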